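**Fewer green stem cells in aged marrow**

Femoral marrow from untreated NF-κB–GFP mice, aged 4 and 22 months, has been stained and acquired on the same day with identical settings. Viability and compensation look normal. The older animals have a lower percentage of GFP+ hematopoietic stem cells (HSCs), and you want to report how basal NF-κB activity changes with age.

**Possible causes:** This percentage can fall while signaling rises. Weak chronic activity may never produce detectable GFP, and strongly activated old HSCs may differentiate out of the gate.

**First action:** Measure endogenous activity in fresh cells. Assay phospho-p65 (Ser536) in pooled Lin− Sca-1+ c-Kit+ (LSK) cells, and Il6 mRNA, surface IL-6R and surface TLR4 in HSCs. Report a decline only if these also fall.

**Before interpreting GFP:**

1. Score HSCs and multipotent progenitors separately. An HSC-specific deficit confined to old mice fits selective exit.
2. Culture LSK cells for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Poor induction suggests silencing or impaired signaling.
3. Plate 500 GFP+ and 500 GFP− HSCs separately in methylcellulose for each age. Replate 5,000 cells on day twelve and calculate 1 − (GFP+ secondary colonies / GFP− secondary colonies).

**Interpretation:** Higher endogenous readouts, intact induction and a larger replating deficit in old mice support loss of activated HSCs. The evidence rests on one reporter line, and confirming exit requires fate tracing.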